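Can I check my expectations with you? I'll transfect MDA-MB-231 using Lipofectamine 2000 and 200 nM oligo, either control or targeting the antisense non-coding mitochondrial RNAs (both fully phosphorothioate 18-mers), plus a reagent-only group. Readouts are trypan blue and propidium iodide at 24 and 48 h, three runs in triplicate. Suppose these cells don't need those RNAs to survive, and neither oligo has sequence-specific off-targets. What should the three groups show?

Let's follow a cell through the experiment. In the first hours, cationic lipid sticks to its membrane and is taken into endosomes. With either oligo, it also receives a phosphorothioate load that binds proteins regardless of the intended target. Could that kill it? At 200 nM we may get some toxicity that reagent alone doesn't reproduce, but widespread death would usually need sparse cells or excessive lipid. Both oligos share length, backbone and dose, so we expect a modest, similar burden.

Could transfection make a living cell leak dye? Briefly, perhaps, but membranes reseal long before 24 hours. By then, staining should mostly mark dead cells, provided we harvest gently, include the floating ones and read promptly.

Meanwhile, the targeting oligo may deplete its RNAs, but under our assumption the cell survives without them, so waiting until 48 hours adds no specific killing.

We should therefore see mostly viable cells in all three groups, with targeting and control indistinguishable by both dyes at both times. As a rough estimate, reagent-only wells might show 5–10% dead cells, with both oligo groups similar or somewhat higher. A shared small excess would reflect delivery and backbone chemistry, so targeting versus control is the comparison that tests dependence on these RNAs.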